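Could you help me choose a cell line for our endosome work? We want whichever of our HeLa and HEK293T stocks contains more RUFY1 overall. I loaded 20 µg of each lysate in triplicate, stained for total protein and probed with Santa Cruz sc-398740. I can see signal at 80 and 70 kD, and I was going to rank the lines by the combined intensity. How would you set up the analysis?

A gel sorts proteins by size, and the antibody then marks anything it recognizes, so an unrelated protein can appear exactly where an isoform belongs. That happens with sc-398740 in HeLa, where the 70 kD band remains after RUFY1 is depleted. Combining the bands would inflate your HeLa value and could reverse the ranking.

First, use your present blot to compare the 80 kD bands only. Multiply each box's area by its mean brightness above nearby empty membrane, divide by total protein, and express the values relative to the HeLa average. Call this long-isoform RUFY1.

Next, run each line beside its own knockdown, targeting every isoform, and reject any band that holds steady despite efficient depletion. The evidence for the cross-reaction is modest and confined to HeLa, so HEK293T needs its own check.

Finally, for the overall ranking, obtain an antibody whose two bands both disappear on knockdown, and sum those. HeLa makes mostly the long form, whereas in HEK293T the upper band alone would miss about half the protein.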